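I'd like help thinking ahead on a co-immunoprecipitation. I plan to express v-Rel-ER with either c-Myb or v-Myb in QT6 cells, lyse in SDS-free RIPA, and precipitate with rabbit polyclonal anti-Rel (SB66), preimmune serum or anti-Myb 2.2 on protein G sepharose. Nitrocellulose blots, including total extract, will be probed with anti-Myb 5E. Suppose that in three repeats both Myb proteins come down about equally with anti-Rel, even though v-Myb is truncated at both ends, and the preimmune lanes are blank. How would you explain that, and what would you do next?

Inside the QT6 cell, newly made Myb enters the nucleus, while the state of v-Rel-ER depends on hormone. Without estradiol, the fusion is largely inactive and associated with chaperones. No hormone treatment is specified, so the result applies to whichever state the cultures were in. This limits claims about active Rel, but it affects both Myb forms alike and does not undermine their comparison.

At lysis, compartments disappear and the proteins spend hours together in cold detergent. They could meet for the first time there, or be held on the same DNA fragment, since both can bind DNA. Bridging would have to supply most of the signal to change the interpretation. Dilution and detergent washes work against loose associations, so it is a secondary possibility, though one worth testing.

Myb also encounters antibody and beads. Blank preimmune lanes argue strongly against general sticking, and against heavy chain being mistaken for the similarly sized v-Myb. Direct recognition of Myb by the anti-Rel serum remains possible, but is unlikely for unrelated proteins.

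The likeliest explanation is that both proteins associate with v-Rel-ER through a region they share. v-Myb lacks most of the first DNA-binding repeat and much of the C-terminal regulatory region, but keeps repeats two and three and the central transactivation domain. Equal recovery relative to input means that the missing ends are dispensable in this assay, although it proves neither equal affinity nor direct contact.

The next experiment should include Myb expressed without v-Rel-ER, nuclease or ethidium bromide treatment, and cultures with and without estradiol. Unfused v-Rel and the ER domain alone would assign the association to Rel, and probing the anti-Myb precipitates for Rel would give the reciprocal test. Deletions within the shared Myb region can then map the site, followed by purified-protein binding and a reporter assay to test directness and function.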